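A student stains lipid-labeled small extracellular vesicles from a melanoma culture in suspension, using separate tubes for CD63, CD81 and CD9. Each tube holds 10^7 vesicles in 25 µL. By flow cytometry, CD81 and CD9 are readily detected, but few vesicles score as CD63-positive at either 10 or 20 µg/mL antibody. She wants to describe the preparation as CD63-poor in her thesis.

The percentage of vesicles scored positive can depend on staining volume and vesicle input, even when extra antibody changes nothing.

**1. Do her two antibody doses prove complete labeling?**

No. At the same antibody concentration and vesicle number, CD63 positivity can be about fourfold lower in 25 µL than in 100 µL, and doubling the concentration may not restore it. The cause is unsettled, since a larger reaction both dilutes vesicles and supplies more antibody per vesicle.

**2. Do CD81 and CD9 validate the staining?**

No. Both can be unaffected by a volume that undercounts CD63, so each antibody needs its own test.

**3. What should she do before writing?**

She should compare 25 with 100 µL, crossing 2.5–20 µg/mL antibody with 2.5 × 10^6 to 10^7 vesicles and gating against isotypes at each concentration. She should choose the cheapest condition where more volume, fewer vesicles and more antibody all fail to increase the percentage. Brightness is no substitute, because it can stay flat while the percentage changes.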